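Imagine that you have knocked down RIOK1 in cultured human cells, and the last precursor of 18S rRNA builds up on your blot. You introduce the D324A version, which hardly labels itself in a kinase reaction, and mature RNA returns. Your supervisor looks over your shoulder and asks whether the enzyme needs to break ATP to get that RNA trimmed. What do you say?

Say that you can't tell yet. On matured subunits, this "dead" protein appears to hold ADP and a phospho-aspartate. It seems to fire once and jam, and once may be enough. Measuring free phosphate could miss that entirely. The evidence is structural, so check it by giving the complex alpha-labelled ATP, denaturing it and counting the ADP.

Then offer untrimmed particles buffer, ATP or non-hydrolysable AMP-PNP, and compare the fraction trimmed. Stimulation by the analogue is what argues that binding suffices. Your rescue suggests only that the enzyme needn't keep cycling.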